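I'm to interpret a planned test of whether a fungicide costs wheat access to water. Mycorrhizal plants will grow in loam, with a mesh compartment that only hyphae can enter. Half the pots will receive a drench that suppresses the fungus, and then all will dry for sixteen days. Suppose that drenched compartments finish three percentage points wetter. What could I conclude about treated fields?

I'd be removing something from a system with a built-in hurdle. If the thing removed was compensating for the hurdle, its loss will look costly, even though it might hardly be missed where there is no hurdle.

Water in these compartments has to get through mesh, and drying loam can lose hydraulic contact there, probably by contracting. Living hyphae apparently bridge the break. The drench could therefore strand water that, in a field, would flow to the roots through soil alone. I could report three points for this apparatus, but calling it a field loss might blame the fungicide for the mesh's effect.

To go further, I must find out how much of an air gap the mesh amounts to, since tight packing doesn't rule one out. I'll saturate fungus-free cores, 5 cm tall and at pot density, with and without mesh halfway up. As they evaporate, I'll weigh them twice a day and log potentials 1.25 cm above and below halfway. Those pairs, with a retention curve, will let me predict each compartment's moisture from the soil just outside it.

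If drenched compartments match the mesh prediction and undrenched ones match the no-mesh prediction, lost bridging is sufficient explanation. I'd have evidence of lost extra extraction only if the undrenched compartments were drier than undivided loam would be.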